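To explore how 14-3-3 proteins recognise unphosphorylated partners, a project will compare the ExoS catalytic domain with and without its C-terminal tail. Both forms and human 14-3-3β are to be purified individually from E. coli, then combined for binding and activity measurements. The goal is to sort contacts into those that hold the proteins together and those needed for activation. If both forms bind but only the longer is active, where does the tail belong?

Start with what goes into an activity reading. It reflects the enzyme's sequence, the state in which its preparation leaves it, and any contaminating activity. Assigning a loss to a missing contact requires dealing with the other two contributions.

Treating both forms identically seems to take care of preparation. Yet removing a region can alter how a protein folds or survives unaccompanied, so identical handling need not deliver both in a working state. Activity from the longer form vouches for that form alone.

Binding seems to close the gap, but its signal comes from associated proteins whether or not they can catalyse anything. Neither control therefore separates a required contact from an unsuitable preparation.

For this pair, the distinction changes the answer. The tailless domain binds 14-3-3β and is inactive after mixing, but it is active when co-expressed with it. The likely explanation is that the partner chaperones the new enzyme by covering a surface prone to aggregation, though the argument holds without that explanation.

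The procedure follows from this reasoning.

1. A truly required tail would be required by every route of preparation. Test that by expressing the tailless domain and 14-3-3β in the same cells and purifying them together.
2. To see the effect of the route, keep the sequence constant. Make the same tailless domain alone and add partner afterwards.
3. To limit other differences, use one strain and induction protocol, and assay at equal enzyme concentration and partner excess.
4. To account for contamination, take a catalytically dead mutant through co-expression and purification.
5. Compare the readings. Activity above the dead control after co-expression, with none after mixing, identifies the mixed result as a false negative.

This establishes that activation can occur without the tail, while leaving open whether the full rate is reached. Classify the tail as a partner contact that is not essential for catalysis in vitro, and use co-expressed tailless complex to study the remaining contacts.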